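At 5 µM, a cell-permeable form of the plant hormone abscisic acid weakly activates a receptor that was rebuilt to recognise a different chemical. The altered pocket probably keeps some of its old affinity, and lowering the dose restores useful selectivity. An imperfect barrier can be adequate against a modest input and fail against a strong one.

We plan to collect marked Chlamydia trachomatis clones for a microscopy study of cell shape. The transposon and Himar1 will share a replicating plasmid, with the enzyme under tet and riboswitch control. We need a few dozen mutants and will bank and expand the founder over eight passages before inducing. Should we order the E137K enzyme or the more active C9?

Again, something potent sits behind a barrier that is assumed to be complete, so whatever gets through may be enough to matter.

- **The barrier** is the altered pocket in one case and repression in the other.
- **The strong input** is abundant hormone or a hyperactive enzyme.
- **The unwanted result** is cross-talk or early transposition, which can ruin plasmids and essential genes.

Unlike cross-talk, cell loss compounds with each generation. C9 lines of Chlamydia can fade away in roughly four to six passages, probably through such damage, so the apparently more productive option may yield no clones.

Order E137K and retain both layers of control. The aim is the highest activity compatible with keeping the strain until production ends. The analogy cannot tell us where that limit lies, but E137K is known to persist and generate insertions in Chlamydia. Verify your line against empty vector through eight passages under selection, and pool separate inductions if one gives too few mutants.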